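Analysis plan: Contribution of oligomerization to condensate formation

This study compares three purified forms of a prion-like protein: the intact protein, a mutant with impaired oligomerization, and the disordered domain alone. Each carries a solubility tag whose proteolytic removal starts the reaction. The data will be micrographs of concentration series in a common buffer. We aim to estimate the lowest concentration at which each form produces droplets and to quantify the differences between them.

The primary comparison will use one incubation time for all constructs, at least 12 hours after protease addition and set by the slowest construct. Weakly interacting forms can remain clear for 10 to 12 hours after cleavage at concentrations that later yield droplets. Scoring when digestion ends would inflate their thresholds and overstate the role of oligomerization.

1. We will concentrate proteins with their tags attached and extend the two weaker series to at least 300 µM where solubility permits.
2. We will seal chambers immediately after adding protease to prevent evaporation, and maintain a constant temperature.
3. Cleavage will be verified in parallel samples. Neither complete digestion nor a monomeric size-exclusion peak will justify ending an incubation.
4. Images from the first hours will be used only to describe kinetics.
5. Every series will be imaged at 12 and 24 hours. If the lowest positive concentration falls for any construct, we will extend the incubation and move the common scoring time for all three.
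6. Wells will count as positive when they contain round droplets. Fibrils and irregular aggregates will be recorded separately.
7. Each threshold will be reported as the interval from the highest clear concentration to the lowest positive one, together with time, temperature and buffer. Fold changes will use only intervals from the common late time.
8. Thresholds will be termed apparent unless equilibrium is demonstrated, for example by a stable supernatant concentration that does not depend on total protein.
9. A clear series with only early images will be reported as having no droplets by that time, with its threshold undetermined. It will yield no lower bound or ratio, and will be reimaged if still sealed or otherwise repeated overnight.

The 12-hour minimum derives from a single construct family, and slow nucleation is an inferred explanation. We will shorten later runs only if our own time course shows that all three thresholds stabilize sooner.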